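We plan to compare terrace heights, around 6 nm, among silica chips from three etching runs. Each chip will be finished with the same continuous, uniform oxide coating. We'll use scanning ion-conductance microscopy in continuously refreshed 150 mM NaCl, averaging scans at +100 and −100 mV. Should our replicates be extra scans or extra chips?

Evaporation would be most people's worry over a long session, but your bath is refreshed. A subtler question is whether anything besides elevation feeds the reading, since a property that differs across a step can masquerade as height.

In this technique, charge can do that. The pipette stands farthest from neutral surfaces and nearer to either sign, so a neutral bilayer on mica looks too tall even after polarities are averaged. That requires different charges above and below the step, however, and your coating makes both levels the same. Their standoffs cancel at each bias.

Go ahead with the averaged heights, and spend your time on extra chips. Measure several terraces on each, reduce them to one mean per chip, and compare runs against the variation between chips. No charge correction is needed.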